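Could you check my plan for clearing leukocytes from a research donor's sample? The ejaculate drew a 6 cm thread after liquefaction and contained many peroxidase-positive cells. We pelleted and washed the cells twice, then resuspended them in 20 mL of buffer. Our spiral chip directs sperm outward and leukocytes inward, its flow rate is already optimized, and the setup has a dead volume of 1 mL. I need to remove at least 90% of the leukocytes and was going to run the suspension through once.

One pass, checked by counting, is a sensible plan.

A long thread would concern me if you were loading unwashed semen. In that case, large cells can shift into the sperm outlet despite heavy dilution, apparently because gel-like material displaces them from the inner wall, and the opening passes mostly serve to condition the fluid. But you washed these cells twice and put them in buffer. The thread length describes seminal plasma that you have already discarded, so you should get normal separation from the start.

1. Mix the suspension gently and check that the cells are evenly dispersed. Record its volume and count both sperm and leukocytes.
2. Prime the chip with buffer, clear any bubbles, and set your established flow rate. There is no need to dilute further on account of the original viscosity.
3. Run the suspension once, collecting the two outlets separately. With a roughly even split, you will get about 10 mL from the outer side, comfortably above your dead volume.
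4. Measure both output volumes and count both cell types in each. Use the same leukocyte stain throughout, and examine enough fluid to detect a small residue.
5. Calculate carryover as outer leukocyte concentration times outer volume, divided by the total number of leukocytes loaded. Calculate sperm recovery in the same way.
6. Accept the outer fraction if carryover is 0.10 or less and you have enough sperm for your work.

Should you narrowly miss the target, an ordinary second pass will remove more leukocytes at the cost of a few sperm and about half the volume. You do not need to budget any passes for conditioning. If your experiment depends on motility or viability, assess those separately, because the spiral does not select for them.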